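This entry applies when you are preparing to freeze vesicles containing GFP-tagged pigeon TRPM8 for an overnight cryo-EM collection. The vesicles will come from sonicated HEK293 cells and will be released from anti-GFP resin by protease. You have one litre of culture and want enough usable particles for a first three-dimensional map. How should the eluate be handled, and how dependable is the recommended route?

**Likely trouble.** Avian TRPM8 vesicles frozen directly after affinity capture have poor signal-to-noise, which can waste the culture and the night's collection.

**Action.** Add size exclusion by default. Concentrate the eluate to 0.5 ml with a 100 kDa cutoff, then centrifuge at 4 °C for 2 minutes at 10,000g. Inject the supernatant onto a Superose 6 Increase 10/300 in elution buffer. Save the void peak, typically at 8.5–9 ml, because it contains the vesicles. Reconcentrate to about 30 µl, keep the tube on ice and vitrify without delay.

**Cause.** The reason this helps has not been pinned down. Removal of residual protein is one candidate, and improved ice or spreading is another.

**Is success certain?** No, a good map is never assured, but the large gain in contrast and distribution is established for avian TRPM8 vesicles. It is unconfirmed for other proteins. If your grids remain poor, keep the column and work on expression, vesicle size, concentration and ice thickness.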